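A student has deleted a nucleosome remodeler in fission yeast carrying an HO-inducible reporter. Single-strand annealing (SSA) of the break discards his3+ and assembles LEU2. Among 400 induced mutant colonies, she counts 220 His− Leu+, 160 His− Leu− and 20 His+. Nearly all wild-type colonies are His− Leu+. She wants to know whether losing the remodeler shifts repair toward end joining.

To score Leu+, a colony must both rebuild LEU2 and grow visibly before the replica is read. Failure at either stage looks identical, so the 160 double negatives may include any number of SSA products.

Call their SSA fraction f. Before correction for uninduced background,

SSA among survivors = (220 + 160f) / 400.

This runs from 55% to 95%. Reading the plates literally assumes f = 0, although in a chromatin mutant it can approach 1. The evidence for that is narrow, so she must measure it.

She should recover at least 10–20 double negatives per strain from nonselective plates and sequence their junctions beside parental and Leu+ controls. Complete LEU2 lacking the intervening DNA counts toward f, reported with a binomial interval. Only an observed end-joining junction supports her proposed shift, and failed amplifications stay unresolved.

The equation says nothing about speed. For that, she needs a qPCR time course of the rebuilt junction, scaled to each strain's late value. Break-site qPCR against an uncut locus shows whether slower cutting could explain a delay. Survival is a separate result.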